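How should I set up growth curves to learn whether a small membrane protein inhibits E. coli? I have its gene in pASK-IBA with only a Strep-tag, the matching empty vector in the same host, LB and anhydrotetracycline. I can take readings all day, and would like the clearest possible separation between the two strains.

The usual worry is a bulky fusion partner causing toxicity of its own, but your tag is tiny. Think instead about the handling your control must share. When a procedure alone depresses a measurement, it leaves little room for anything to depress it further. In narcoleptic mice, implanting a brainstem tube and infusing drug-free solution can almost abolish their sudden halts in movement, possibly through stress, so a drug has hardly any left to prevent.

For you, the shared procedure is induction. Should it hold back the empty-vector strain, an inhibitory protein could pass as harmless.

That can happen when anhydrotetracycline goes in at inoculation, although plasmid-free cells tolerate it and the reason is unknown. Start three independent cultures per strain at OD600 0.05 and wait until 0.5. Split each, giving one half 0.2 µg/mL inducer and the other solvent, and read every 30 minutes for four hours. If the empty-vector halves diverge, lower the dose or induce later, and confirm that your protein is still made.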